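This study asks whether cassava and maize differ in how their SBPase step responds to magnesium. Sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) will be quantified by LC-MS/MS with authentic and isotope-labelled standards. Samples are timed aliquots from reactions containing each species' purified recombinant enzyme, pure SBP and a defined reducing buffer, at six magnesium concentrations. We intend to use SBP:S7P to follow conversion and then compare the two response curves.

All the SBP in these samples is added as a pure reagent to purified enzyme. Leaf extracts of cassava and maize are different, because much of their apparent SBP stays unlabelled in ¹³CO₂, reflecting an inactive pool or a matching compound that standards cannot reveal. Leaf work therefore requires measuring the fraction that labels, or showing that conclusions hold without SBP. Our tubes contain no compartments or leaf constituents, so total amounts and their ratio will be used directly.

1. Prepare calibration curves in quenched reaction buffer, covering the expected concentrations. Convert analyte-to-internal-standard peak ratios into amounts.
2. Randomise injection order, and include blanks and repeated quality-control samples to detect carryover and drift.
3. Use time-zero and enzyme-free controls to measure any S7P that the enzyme did not produce, and subtract it.
4. Confirm that SBP plus S7P stays constant through each reaction, within assay precision. Investigate any loss before fitting.
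5. Calculate R = SBP/S7P for each aliquot with quantifiable product. The fraction converted is 1/(1 + R).
6. Fit S7P against time over the early linear interval, keeping conversion below about 10%. Divide the slope by the amount of enzyme to obtain specific activity.
7. Plot activity against free magnesium, with pH, temperature, starting SBP and reductive activation held equal for both enzymes. Fit a saturation curve, allowing cooperativity if the residuals call for it.
8. Estimate the maximum rate and half-saturating magnesium concentration for each independent enzyme preparation. Compare species using preparations as replicates, and report differences with 95% confidence intervals.

A faster fall in SBP:S7P will be read as faster conversion by SBPase. The conclusions will concern the enzymes under these assay conditions. Whether SBPase controls photosynthetic flux in either crop is a separate question, which requires measuring assimilation after its activity has been altered.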